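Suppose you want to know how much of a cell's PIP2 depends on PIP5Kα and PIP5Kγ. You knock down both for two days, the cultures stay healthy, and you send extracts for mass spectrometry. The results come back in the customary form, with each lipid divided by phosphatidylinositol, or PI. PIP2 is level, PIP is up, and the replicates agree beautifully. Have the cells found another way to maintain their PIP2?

First check PI itself, against its internal standard and cell counts. This knockdown can lower PI in viable cells, though how commonly is unknown. Lose a fifth of both PI and PIP2, and their ratio stays flat while unchanged PIP appears a quarter higher. Before you say compensation, the confidence interval for PI must exclude a fall that would change your reading. Otherwise, normalize to cells or protein. If those are too noisy, call the result undetermined, inhibit the kinases for about 30 minutes instead, and check PI again.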